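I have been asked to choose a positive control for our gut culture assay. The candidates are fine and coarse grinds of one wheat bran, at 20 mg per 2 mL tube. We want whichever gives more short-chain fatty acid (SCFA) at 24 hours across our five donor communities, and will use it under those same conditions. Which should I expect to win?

These additives differ physically as well as in available food, and a material's incidental effects are easily credited to its featured property. Untagged delivery particles, for instance, can give light in an assay meant to detect only tagged protein. Similarly, inert particles can modestly lift SCFA, especially fine ones. The evidence is mixed, so I would check with beads in glucose medium if I were claiming better nutrient access.

But I only need the larger total, and acid counts equally whatever prompted it. I expect the fine grind to win. I will run both with the usual bran-free tube, compare within donors, and take the higher yield.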